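Read hastily, unstained nerve terminals in tissue with aggregating alpha-synuclein seem to have lost the protein entirely. An antibody against a distant site can show that many retain it. The first antibody binds beside the aggregate's core, where its site is possibly concealed.

A faint blot of the lipid carrier ApoE can likewise suggest poor secretion. The antibody WUE-4 under-reports forms bearing sialic acid, possibly because the sugar obstructs it. In each case, a change in the protein's state passes for a change in quantity.

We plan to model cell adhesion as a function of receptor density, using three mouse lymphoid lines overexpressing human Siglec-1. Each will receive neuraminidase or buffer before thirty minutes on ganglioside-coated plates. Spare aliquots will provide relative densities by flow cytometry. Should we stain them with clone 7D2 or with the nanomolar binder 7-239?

These densities must be comparable between receptors with and without binding partners, and occupied molecules often escape detection. Here sialic acids on the same cell do the concealing suspected of aggregation and of ApoE's sugars. Undercounting the buffer group would make the model credit extra receptors for adhesion that comes from freeing existing ones.

Choose 7D2. Both clones block ligand binding, but their sensitivity to masking differs: 7-239 staining rises after neuraminidase without implying more receptor, whereas 7D2 barely moves. Titrate 7D2 under both treatments, use it without other Siglec-1 probes in the tube, and enter its background-subtracted medians as approximate relative abundance.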